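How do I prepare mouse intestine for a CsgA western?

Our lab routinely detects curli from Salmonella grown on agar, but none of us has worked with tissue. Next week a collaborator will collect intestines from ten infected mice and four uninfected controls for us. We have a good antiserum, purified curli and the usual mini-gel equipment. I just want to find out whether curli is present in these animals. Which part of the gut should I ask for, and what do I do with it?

Ask for both cecum and colon, as the cecum often yields more signal. The crucial change from your agar protocol is to perform the acid treatment and drying three times. After a single pass, practically all the detectable curli in tissue can remain in the well, making a positive mouse look negative. Allow a little over three days.

1. Pulverize the tissue under liquid nitrogen.
2. Boil 50 mg for 10 minutes in 500 µL of SDS sample buffer.
3. Centrifuge for 5 minutes at 25,000 × g, keep the pellet, and give it two 500 µL water washes.
4. Move to a fume hood and break up the pellet in 500 µL of 90% formic acid.
5. Put the entire suspension at −80°C for 1 hour, then dry it for 24 hours in a lyophilizer that tolerates acid.
6. **Carry out steps 4 and 5 a second and a third time, using fresh acid.**
7. Add 50 µL of 1× SDS sample buffer, resuspend, and centrifuge for 2 minutes at 25,000 × g.
8. Without boiling, immediately run 20 µL of supernatant on a 5% stacking, 12% resolving gel beside acid-treated purified curli.
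9. Leave the stacker and wells attached when you transfer, then probe for CsgA.

The monomer runs at roughly 15–17 kDa and the dimer at about double that. A lane that stains only at the well probably contains undissociated fibers and needs extra rounds before you call it. Put your uninfected tissue through every step to check specificity, including at the well, and add tissue carrying a curli-deficient mutant if available.

A good standard cannot show that the tissue received enough treatment, because purified fibers may dissociate more easily. The procedure also rests on limited evidence and has not been optimized, so try zero, one and three rounds on matched aliquots and watch for signal moving into the bands. Finally, get bacterial counts for every mouse, because sparse colonization can also leave a lane empty.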